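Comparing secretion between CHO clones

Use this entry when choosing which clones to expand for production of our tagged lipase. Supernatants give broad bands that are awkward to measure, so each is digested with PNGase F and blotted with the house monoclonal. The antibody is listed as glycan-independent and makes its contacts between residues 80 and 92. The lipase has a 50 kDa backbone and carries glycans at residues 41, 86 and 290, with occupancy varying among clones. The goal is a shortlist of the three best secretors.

Ranking these bands directly could discard the best producers. PNGase F converts glycosylated asparagine 86 to aspartate, which may prevent binding even if that residue is not a critical contact. Molecules never glycosylated there keep their asparagine, so the darkest band could simply identify the least glycosylated clone.

1. Blot equal amounts of one supernatant untreated, EndoH-treated and PNGase F-treated. EndoH preserves the asparagine, so that lane may stay visible when the last fades.
2. Probe a duplicate for the tag, because this measures recovery independently of residue 86.
3. Stain the same digests for total protein, concentrating them if necessary. Include enzyme alone to identify its band near 35 kDa.
4. Read the controls together. Stained lipase with a positive tag but a weak house-antibody signal indicates lost recognition. Two blank blots call for a transfer check, and missing stain as well suggests protein loss.
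5. Rank clones by unsaturated tag signal, normalized to cell number and collection time. Evidence on how often antibodies fail this way is sparse, so use the house monoclonal only if it tracks the tag after digestion.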